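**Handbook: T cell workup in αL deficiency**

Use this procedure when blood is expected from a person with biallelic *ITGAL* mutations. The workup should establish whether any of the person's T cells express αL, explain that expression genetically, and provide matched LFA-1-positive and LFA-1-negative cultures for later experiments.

1. **Stain PBMCs for αL and subset markers before any culture.** This step matters most, because expanded lines test negative for LFA-1 even in people with spontaneous revertants.
2. **Sequence *ITGAL* in the positive cells without growing them.** This reveals whether an allele has been repaired or compensated.
3. **Run a five-day division-dye assay on unsorted PBMCs.** Limited, informal experience suggests that CD3/CD28 and PHA fail to expand revertant memory cells. Deficient cells respond normally to CD3/CD28. Use αL antibody only on a starting aliquot and at harvest, to avoid affecting growth.
4. **Compare positives with negatives within CD4, CD8 or γδ cells.** Record absolute counts, but rely chiefly on division. Memory gates mislead once activated naive cells enter them. Attempt a revertant line only if positives divide, treating feeder or cytokine support as unproven.
5. **Make the matched positive culture by CRISPR-Cas9 repair with a donor template.** Corrected cells expand, although they may not mirror natural revertants. Sort the roughly 20–30% that are positive on day four, grow them, and verify ICAM-1 adhesion and migration.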